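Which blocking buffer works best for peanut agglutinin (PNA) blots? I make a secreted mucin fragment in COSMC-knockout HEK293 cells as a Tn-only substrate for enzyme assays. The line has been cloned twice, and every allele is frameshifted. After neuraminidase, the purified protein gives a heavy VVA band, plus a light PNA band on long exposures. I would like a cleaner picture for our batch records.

A PNA band forms where the lectin finds Core 1, which C1GALT1 builds from Tn before your protein is secreted. COSMC is that enzyme's main chaperone, but COSMC2, previously thought to be a pseudogene, appears to stand in at low efficiency. Your band may therefore be real Core 1, which neither recloning nor better blocking would remove from the protein.

Produce the fragment in C1GALT1-knockout and wild-type cells too. Treat all three preparations with neuraminidase, load equal amounts, and take one long, unsaturated exposure. Calculate (your band − C1GALT1-knockout band)/(wild-type band − C1GALT1-knockout band). A reproducibly positive value suggests residual Core 1, although it measures only relative lectin binding. Galactose competition alone cannot settle this, since it also blocks cross-reactive sugar binding. If deleting COSMC2 in your line removes the excess, that implicates the backup.

The evidence for COSMC2 comes from lectin staining and does not identify carrier proteins, so check your fragment by mass spectrometry. For substrate lacking Core 1, use C1GALT1-knockout or COSMC/COSMC2-knockout cells and verify the product.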